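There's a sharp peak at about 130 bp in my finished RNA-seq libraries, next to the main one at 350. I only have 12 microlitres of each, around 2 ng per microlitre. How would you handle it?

That is almost certainly adapter dimer, and I'd remove it with a 0.8x SPRI bead cleanup. It clusters more efficiently than your library, so even a few percent can cost a disproportionate share of reads. Check its molar fraction on the trace, aiming for under about 0.5% on a patterned flow cell.

You have enough material, since 2 ng per microlitre at 350 bp is roughly 9 nM, although some of that is dimer. If the libraries are indexed and have similar dimer levels, pool them first, balancing on the 350 bp peak alone. One larger cleanup loses less, and using half of each leaves you a backup. If dimer levels vary widely, clean them individually, trying your least precious first.

Bring the sample to 50 microlitres with 10 mM Tris and add 40 microlitres of well-mixed, room-temperature beads, scaling up for a larger pool. Bind for five minutes, wash twice with fresh 80% ethanol, dry briefly without letting the pellet crack, and elute in 12 to 15 microlitres. Expect to lose perhaps a quarter to a third, and keep the supernatant until you've rerun the trace.

If dimer persists, repeat once, then requantify by qPCR. Should you end up short, add three or four PCR cycles only after the dimer is gone, followed by a final cleanup.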